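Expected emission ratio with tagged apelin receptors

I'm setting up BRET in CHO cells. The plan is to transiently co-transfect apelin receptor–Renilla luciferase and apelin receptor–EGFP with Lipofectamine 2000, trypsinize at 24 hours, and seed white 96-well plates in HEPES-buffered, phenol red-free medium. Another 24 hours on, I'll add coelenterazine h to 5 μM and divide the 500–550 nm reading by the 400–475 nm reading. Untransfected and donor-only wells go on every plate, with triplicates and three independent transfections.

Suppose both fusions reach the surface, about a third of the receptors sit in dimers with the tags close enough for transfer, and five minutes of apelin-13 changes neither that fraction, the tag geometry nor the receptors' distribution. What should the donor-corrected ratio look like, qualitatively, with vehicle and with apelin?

Your cells have a day after trypsinization to reattach and replenish surface receptors, and HEPES steadies their pH during reading. Once coelenterazine h enters, the luciferase emits near 480 nm, overlapping EGFP absorption well. Considerable donor light also enters the 500–550 nm window, but subtracting the donor-only ratio removes it. Substrate decay largely cancels when both channels are read close together.

Receptors diffusing in a crowded membrane could also transfer energy through chance encounters. That contribution may be appreciable with transient expression, but it adds to the transfer from the dimers you have stipulated. To create a treatment difference, apelin would have to alter crowding through clustering or internalization, which your unchanged distribution excludes. It would matter if you later used the signal alone as proof of dimerization.

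Expect a positive donor-corrected ratio with vehicle and essentially the same positive ratio after five minutes of apelin-13. It will probably be modest, since only dimers pairing a donor with an acceptor contribute specific transfer. The apelin-minus-vehicle difference should be about zero, even if the receptors are signalling normally.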